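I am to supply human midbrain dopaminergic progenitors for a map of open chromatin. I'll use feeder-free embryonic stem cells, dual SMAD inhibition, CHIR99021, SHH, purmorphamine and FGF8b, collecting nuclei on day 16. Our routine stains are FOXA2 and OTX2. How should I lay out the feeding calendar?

Those stains turn positive partway through the process. If I time treatments by an intermediate, I can't see whether the remaining steps succeed. Hydra treated with gadolinium form more fluid-engulfing cups without detectably more filled vesicles, possibly because cups stall.

My cups would be FOXA2-positive cells. Dropping purmorphamine once they are everywhere could leave me mapping incompletely patterned cells under a midbrain label. Nobody knows why, but longer exposure can markedly raise EN1 while FOXA2, LMX1A and OTX2 percentages don't budge.

So I'll schedule 2 µM purmorphamine and 100 ng/mL SHH for days 1–16. Before sequencing, I'll test week-one purmorphamine withdrawal against this in three otherwise identical differentiations. The EN1/LMX1A double-positive share of all nuclei will decide the duration, provided FOXA2 and OTX2 hold.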